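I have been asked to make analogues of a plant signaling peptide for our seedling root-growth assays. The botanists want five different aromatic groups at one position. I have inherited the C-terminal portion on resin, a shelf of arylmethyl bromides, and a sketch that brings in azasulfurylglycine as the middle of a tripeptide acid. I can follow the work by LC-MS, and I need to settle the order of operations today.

My first thought is to couple the fragment as drawn, since I need its sulfonyl-bound hydrazide NH for alkylation anyway. But that NH is the liability. Once activated, the acid can fall apart, leaving most chains with just its N-terminal residue. Could I simply skip the base? No, because DIC alone can close a sulfahydantoin ring. I need a removable cover on that nitrogen. Allyl and phenylsulfonylethyl can be hard to get off, so I choose Fmoc.

That means building the tert-butyl ester with Alloc on its N-terminus, where it will outlast the basic steps. I will add 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane, hold at 0 °C for an hour, and leave it 18 hours at room temperature. I should recover roughly two-thirds from the column.

Everything afterward runs at room temperature. Ninety minutes in 1:1 TFA/dichloromethane gives me the acid. I couple it for 18 hours in DMF, with acid, DIC and HOBt all at 1.25 equivalents, and cap with acetic anhydride while the nitrogen is still covered. Fmoc then comes off with two half-hour rounds of 20% piperidine in DMF.

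Each of my five portions gets 3 equivalents of bromide and 3 of 40% aqueous tetraethylammonium hydroxide in DMF for 18 hours. I expect half to three-quarters monoalkylation. Finally, I strip Alloc with 0.2 equivalents of Pd(PPh3)4 and 7 of dimethylbarbituric acid in 3:2 dichloromethane/DMF, twice for 2 hours, and wash with 0.5% sodium diethyldithiocarbamate so that elongation works.

This chemistry rests on one peptide family, and mine may differ. Kaiser tests would pass the shortened chain too, so I will run LC-MS after coupling, looking below the unsubstituted target by 94 Da plus the fragment's C-terminal residue. After alkylation I will check again, comparing unreacted and doubly alkylated peaks before trying another round.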